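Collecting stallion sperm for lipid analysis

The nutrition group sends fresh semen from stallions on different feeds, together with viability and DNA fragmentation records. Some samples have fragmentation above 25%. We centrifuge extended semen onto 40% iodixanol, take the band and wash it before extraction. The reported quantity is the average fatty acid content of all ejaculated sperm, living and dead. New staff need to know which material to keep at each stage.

Use the standard cushion procedure. Banding on 40% causes trouble when the purpose is to select intact sperm, because dead and fragmented cells float there too and need a 30% layer to separate them. This assay describes the entire sperm population, so those cells belong in the sample.

1. Mix the gel-free semen gently, dilute it in a lipid-free extender and count it. Milk or yolk would contribute foreign fatty acids.
2. Layer the suspension over 2 ml of 40% iodixanol, made from two parts 60% stock and one part isotonic buffer. This supports nearly all sperm, whatever their condition.
3. Centrifuge for 20 minutes at 1,000 × g to gather the cells at the interface.
4. Draw off the supernatant and take the whole band, since partial collection could bias the average. Include any sperm that pelleted, as a few percent may cross the cushion.
5. Wash in buffer to remove residual seminal plasma and medium.
6. Count again before extraction, so that you can detect losses and express fatty acids per million sperm.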